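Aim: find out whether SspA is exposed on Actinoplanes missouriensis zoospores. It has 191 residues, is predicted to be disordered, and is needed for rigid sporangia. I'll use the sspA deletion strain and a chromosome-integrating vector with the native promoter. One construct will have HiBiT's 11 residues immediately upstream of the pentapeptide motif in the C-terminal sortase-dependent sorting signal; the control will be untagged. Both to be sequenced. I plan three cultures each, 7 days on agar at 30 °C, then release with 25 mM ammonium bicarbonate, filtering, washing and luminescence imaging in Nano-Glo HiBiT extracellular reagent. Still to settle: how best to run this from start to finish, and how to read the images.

HiBiT produces light by binding LgBiT, which cannot cross intact membranes, so the extracellular reagent reports accessible tag. Sortase cuts within the pentapeptide and anchors the upstream portion to the wall, so HiBiT stays on mature SspA. Could the insertion upset anchoring or function? That is unlikely, since the motif, hydrophobic segment and charged tail remain intact, and a disordered protein has little fold to disturb. Restored sporangial rigidity in the deletion background will also show that it works.

Introduce the sequenced constructs by conjugation, confirm integration, and grow three cultures each for 7 days, noting sporangium formation. Release zoospores for about an hour, pass through a 5 µm filter, wash gently and match counted densities. Mix 1:1 with reagent, wait 10 minutes, and image alongside a reagent blank at one unsaturated exposure.

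Subtract the blank and compare integrated intensities, treating each culture as one replicate. Tagged signal consistently well above untagged means SspA is exposed on zoospores. Background-level signal is less informative, because the wall could shield the tag.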